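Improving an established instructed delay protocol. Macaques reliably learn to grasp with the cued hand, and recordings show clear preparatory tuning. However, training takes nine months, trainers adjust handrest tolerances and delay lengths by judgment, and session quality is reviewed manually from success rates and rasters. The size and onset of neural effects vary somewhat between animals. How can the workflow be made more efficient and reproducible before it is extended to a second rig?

Turn the trainers' judgment into an automated staircase, using logs from your fastest learners to set the rules. As a starting point, lengthen the delay by 50 to 100 ms after 80% correct over 100 trials, and step back below 60%. Adjust handrest tolerance separately, store each hand's motion traces, and log overrides. Target the slowest training stage first.

Replace routine manual review with a nightly report of abort types, reaction times, unit yield and drift, inspecting only flagged sessions.

Some neural variation between animals is normal. Fix the final delay distribution and tolerances so that training differences don't add to it. Even tight tolerances pass tiny movements that may inflate tuning, so try decoding the cued hand from cue and delay motion in each animal's accepted trials. Rest planning claims on animals whose motion decodes at chance.

Give both rigs the same versioned code, calibrate handrests in physical units, and verify cue timing with photodiodes. Then run one trained animal on both to expose rig differences.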